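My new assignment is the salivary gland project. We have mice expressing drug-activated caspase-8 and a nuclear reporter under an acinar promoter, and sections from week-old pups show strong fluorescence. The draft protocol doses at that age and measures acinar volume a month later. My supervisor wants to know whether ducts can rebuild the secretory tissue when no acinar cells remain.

The claim depends on there being no acinar cells left, and these glands are still growing quickly. Fluorescence tells me which cells express the transgene today. Immature cells could turn it on after the drug clears, and a higher dose would miss them too. A month later, their descendants could look just like tissue made by ducts.

I therefore need to find when developmental proliferation falls. I will label untreated mice with EdU for 48 hours at successive ages, then pilot ablation before and after the decline. I am borrowing this reasoning from zebrafish pancreas, where the escape mechanism is still inferred, so the pilot must show whether it applies.

I will initially sample 0, 2, 4, 6 and 8 days after drug withdrawal, each after 48 hours of EdU, and divide treated volume by age-matched control volume. Around days 2–4, allowing for slower clearance in mice, I want virtually no reporter nuclei, almost none with EdU, and reduced acinar transcripts. Frequent dividing survivors would send me to older animals. Demonstrating a duct origin will still take lineage tracing.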